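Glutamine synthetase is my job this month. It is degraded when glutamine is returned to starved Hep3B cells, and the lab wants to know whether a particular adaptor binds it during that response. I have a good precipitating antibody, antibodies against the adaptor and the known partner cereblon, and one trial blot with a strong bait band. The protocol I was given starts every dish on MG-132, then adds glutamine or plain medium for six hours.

A partner band reflects both how much bait survives and how much of that bait is occupied at lysis. MG-132 helps survival, but it can push occupancy either way, depending on the partner. I could get excellent synthetase and cereblon bands while weakening the adaptor's response to glutamine. An enzyme under product feedback makes me especially wary, since preserving it might alter metabolites that govern binding. That mechanism is conjecture, and the effect itself has little documentation, so I need my own comparison.

I will start by refeeding glutamine without the drug and precipitating at several early times. I want a point where partners are detectable and enough enzyme remains, even if it has begun to fall. More cells can compensate for a weak band.

The essential pair is glutamine and plain medium, both inhibitor-free. I will add a matching MG-132 pair if I can, include control IgG on refed lysate, and compare background-corrected adaptor per unit of precipitated synthetase. I will not reject the adaptor on drug-treated samples alone.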